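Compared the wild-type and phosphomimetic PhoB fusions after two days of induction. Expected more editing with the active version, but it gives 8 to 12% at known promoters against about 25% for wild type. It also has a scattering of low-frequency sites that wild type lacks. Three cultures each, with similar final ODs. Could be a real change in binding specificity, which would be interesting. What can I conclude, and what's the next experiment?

You can conclude that the phosphomimetic gives less editing at known promoters after two days, but not yet that it is less active or its specificity differs. My first suspicion is that you harvested past its peak. Editing can peak around a day and then fall despite continued induction, probably because cells with costly edits anywhere in the genome get outgrown. A more active fusion could therefore finish lower, with more stray sites. Similar final ODs would hide that.

I'd run a time course from fresh transformants, sampling at 0, 4, 8, 24 and 48 hours, with both fusions and deaminase alone in triplicate. Collect ODs, westerns and amplicons from several known and new sites to separate these possibilities:

1. If there is selection against edited cells or the fusion itself, editing will start strongly and then stall or fall. Use shorter, weaker induction and compare the fusions before either declines. Sequence endpoint plasmids, including any from your existing samples, though editing can fall with the construct intact.
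2. If the mutant is less stable or a poor mimic, editing will lag from the start. Match protein levels and test activation with a phoA reporter. Wild type may also become phosphorylated if phosphate runs low, so compare high and low phosphate.
3. If specificity really has changed, the extra sites will recur across replicates, exceed the deaminase-only background and persist at matched expression.

Check that recurrence in your current data first, including raw wild-type counts at matched depth. Sites private to one culture suggest background, while reproducible ones near weak Pho boxes suggest stronger binding to the usual motif. A different shared motif would justify ChIP-qPCR or gel shifts.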